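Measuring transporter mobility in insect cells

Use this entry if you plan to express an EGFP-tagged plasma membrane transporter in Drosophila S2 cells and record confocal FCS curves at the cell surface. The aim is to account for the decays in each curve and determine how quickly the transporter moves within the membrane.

1. Start with (slow 2D diffusion + fast 3D diffusion) × microsecond photophysics. In CHO-K1 and HEK293T cells, EGFP-tagged β2-adrenergic receptor shows a 1 ms decay that resembles blinking but is intracellular diffusion, even without detectable free EGFP. Your transporter may behave similarly.
2. Widen the pinhole from 50 to 100 µm at constant power, because diffusion times then lengthen. Assign blinking only if the slow time alone lengthens.
3. Focus toward the cytoplasm, because this raises an internal source's share.
4. If both checks pass, report fast intracellular diffusion and take transporter mobility from the slow term.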